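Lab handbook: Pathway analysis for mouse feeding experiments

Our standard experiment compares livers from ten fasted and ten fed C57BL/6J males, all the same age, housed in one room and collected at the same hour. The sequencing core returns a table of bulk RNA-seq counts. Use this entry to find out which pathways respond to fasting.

These mice are inbred, so replicates may barely differ. Abundant genes can then score so highly that label-shuffling gene-set enrichment analysis (GSEA) reports false pathways.

1. Estimate dispersions from raw counts in edgeR, because values around 0.01 or below signal danger.
2. Boxplot signal-to-noise scores from normalized counts in 1,000-gene bins ordered by abundance. Steady widening beyond a few tens of reads reveals bias.
3. If it appears, run unweighted preranked GSEA with gene-set permutation, because ranks tame extreme scores.
4. Cross-check with camera, because correlated genes inflate preranked significance.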